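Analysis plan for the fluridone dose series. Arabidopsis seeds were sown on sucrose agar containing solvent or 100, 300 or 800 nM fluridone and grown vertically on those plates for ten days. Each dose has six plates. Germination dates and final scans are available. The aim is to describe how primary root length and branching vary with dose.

Whole-root scoring can mislead when an established root is moved onto fluridone, because laterals increase on the existing portion and decrease on the portion formed afterwards. These plants germinated on their assigned medium. No stretch of root grew before exposure, so there is no boundary to score across, and ordinary whole-root measurements will be used.

For each seedling, we will record primary root length and emerged lateral number. Density will be that number divided by the distance from the root–shoot junction to the youngest emerged lateral. Unbranched seedlings will remain in the count analysis as zeros, with density left undefined and their proportion reported.

Each dose will be compared with solvent using plate means as replicates, with adjustment for multiple comparisons. Counts and lengths will appear beside density so that readers can see what drives any change in the ratio. We will check germination dates for delays that could make treated plants developmentally younger. Conclusions will concern continuous exposure and will not assign the effect to a particular hormone.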